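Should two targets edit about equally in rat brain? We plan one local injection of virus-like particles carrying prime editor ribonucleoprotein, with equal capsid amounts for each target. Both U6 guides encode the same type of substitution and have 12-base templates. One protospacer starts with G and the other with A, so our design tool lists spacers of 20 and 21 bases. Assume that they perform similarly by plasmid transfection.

Best answer: You are predicting performance under brief supply from performance under abundant supply, and only one of your reagents has been altered to ease its synthesis. Abundance can conceal a weakness, so two reagents that tie when constantly replenished may separate when each molecule counts.

Your tool has put a G in front of the A to suit U6. Plasmid expression often forgives that. Particles deliver a little guide just once, and the dangling base probably impairs its assembly with Cas9. I would suspect that your second target will lag, tempting you to conclude that its locus is less accessible in neurons. It could differ for other reasons too, and this design wouldn't tell you which.

With particle delivery to cultured cells, the extra G lowers editing by a factor of roughly three to five at some sites. That rests on few targets, so don't treat it as a forecast for brain.

Leave the first guide alone and bring the second down to 20 bases. Try both the native A start and G followed by positions 2–20, checking that the cloning overhang doesn't restore the extra base. Make these and the 21-mer side by side, run replicated dose series on rat cells at matched particle numbers, and sequence about three days later. Any penalty should be visible below saturation. Take the better 20-mer into your animal pilot.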